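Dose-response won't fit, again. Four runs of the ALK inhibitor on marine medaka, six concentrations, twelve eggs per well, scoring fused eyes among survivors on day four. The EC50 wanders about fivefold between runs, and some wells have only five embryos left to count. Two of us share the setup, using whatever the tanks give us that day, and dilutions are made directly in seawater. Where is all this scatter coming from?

My best bet is embryo age at dosing. Fused eyes require Nodal inhibition before and around early gastrulation, so a day's mixed collection contains embryos with very different sensitivities. Clear old eggs the evening before, collect just after spawning, pool the clutches and dose at early blastula, at a fixed temperature. Age may explain your losses too, since Japanese medaka can disintegrate if given SB-505124 before the blastula stage. That may not hold for your species and compound, so compare survival after cleavage and blastula starts.

Next comes solubility, which is often worse in seawater. Precipitate carried through a serial dilution shifts the whole curve. Make the series in DMSO, then dilute each 1:500 with immediate mixing, and look for crystals at dosing and the next morning.

Small numbers add the rest. With five survivors, one embryo moves the response twenty percentage points, and the dead may have been the most affected. Use three wells of twelve per concentration, record deaths separately and fit the counts with a binomial model, leaving out largely lethal doses. Washing out after gastrulation may improve survival.

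To separate these, first sort your four runs by operator and dosing time, and check whether their confidence intervals overlap. Then split one staged batch, with each of you running both dilution methods. A gap between methods points to solubility, a gap between people to handling, and agreement throughout to the eggs. If it still wanders, measure eye spacing as a continuous readout and report potency against a reference inhibitor in each run.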